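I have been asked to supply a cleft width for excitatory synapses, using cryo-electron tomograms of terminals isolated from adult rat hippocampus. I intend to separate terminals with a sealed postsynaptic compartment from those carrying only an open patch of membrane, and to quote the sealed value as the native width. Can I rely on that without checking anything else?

For keeping the mix of terminals out of my answer, yes. In crude rat hippocampal material made in low-salt sucrose with EDTA, without protease inhibitor or dithiothreitol, open clefts are around 40 nm wide. Sealed ones tend to be a little over 30 nm, though the gap in my own buffer could differ. A pooled mean would shift with the proportions I happened to image, and separate means remove that dependence.

For the word "native," I need more. Sealed clefts are close to those of intact synapses in newborn-rat cultures, which is encouraging, but cultures differ from my sample in age, buffer and imaging. Both of my classes have also been through the homogenizer. If isolation moved them by the same amount, comparing them with each other would never reveal it.

So I will assign classes before measuring, aim for ten of each in each of three preparations, and hold my membrane landmarks fixed. I will quote two widths for isolated terminals, and measure intact synapses with those landmarks to decide whether the sealed width can be called native.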